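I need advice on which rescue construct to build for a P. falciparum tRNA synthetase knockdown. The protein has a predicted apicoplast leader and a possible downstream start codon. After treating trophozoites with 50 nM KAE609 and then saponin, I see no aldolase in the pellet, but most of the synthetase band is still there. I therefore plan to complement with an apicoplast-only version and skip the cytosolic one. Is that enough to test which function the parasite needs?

A band like yours consists of whatever failed to escape. KAE609 inhibits PfATP4, cholesterol builds up in the parasite plasma membrane, and saponin then lets cytosol out. Proteins leave unequally, so at 50 nM an aldolase-free pellet may still hold cytosolic synthetase. You could be omitting the very construct needed for rescue.

Settle the location before cloning. Grow synchronized parasites to 30–34 h in normal-sodium medium, and verify that your saponin removes aldolase from treated cells only. Leftover aldolase calls for checking age and detergent first. Incubate for 2 h with vehicle, 100 nM and, crucially, 1 µM KAE609. Bring each sample directly to 0.05% saponin, wash twice in PBS, and blot. Express synthetase/EXP2 relative to vehicle, and decide from the 1 µM lane, where apicoplast contents can still survive.

If the band drops while a soluble apicoplast marker holds, build both versions and test them separately and together. If it stays near vehicle levels, starting with the apicoplast construct is reasonable. This dose is supported by only one enzyme, so ideally confirm that leaderless synthetase washes out entirely.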